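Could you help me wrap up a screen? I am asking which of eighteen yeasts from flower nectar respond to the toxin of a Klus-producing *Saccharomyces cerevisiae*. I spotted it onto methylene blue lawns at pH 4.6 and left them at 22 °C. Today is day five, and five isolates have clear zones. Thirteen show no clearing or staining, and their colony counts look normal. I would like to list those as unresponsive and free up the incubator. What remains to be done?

Please keep those plates. Your three measurements agree because they all test for inhibition or death. A yeast can pass all three and still respond later with a white, raised halo enriched in elongated cells. You need more time, a look at the cells and a matched control.

1. Cure your producer by growing it on rich medium with about 5 µM cycloheximide. Check that it has lost both the satellite double-stranded RNA and the ability to kill a sensitive lawn.
2. Spot parent and cured derivative on fresh lawns, aiming for about ten independent replicates. Include a sensitive lawn.
3. Score clearing and staining on day five, then continue incubating. Log white or raised rings separately, even if they resemble heavy growth. Halo timing is uncertain, so set your endpoint with a known halo-forming pair, such as Klus on a responsive *Kodamaea ohmeri* strain. Failing that, alternate-day readings for two weeks are a sensible but untested schedule.
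4. Suspend lawn cells in buffered saline from the ring, from distant lawn and from beside the cured spot. Where there is no ring, sample beside the parent anyway.
5. Fix a shape criterion beforehand, such as length over twice the width. In a counting chamber, determine elongated cells divided by normal cells.
6. Dilute each sample to 1,000 cells/mL, plate 100 µL and count colonies three days later. Divide the ring count by the distant count for relative viability.
7. Compare the sites across replicates, using Welch's t-test if variances differ.

Report inhibition, death and shape separately, since halos can accompany killing. Nitrogen starvation also causes elongation, so attribute a halo to the toxin only if the cured spot lacks it. Even that shows satellite dependence without proving that toxin alone suffices.

Evidence for these halos is narrow, and your thirteen may all stay negative. Write "no response detected" once the late checks show nothing and the controls have worked.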